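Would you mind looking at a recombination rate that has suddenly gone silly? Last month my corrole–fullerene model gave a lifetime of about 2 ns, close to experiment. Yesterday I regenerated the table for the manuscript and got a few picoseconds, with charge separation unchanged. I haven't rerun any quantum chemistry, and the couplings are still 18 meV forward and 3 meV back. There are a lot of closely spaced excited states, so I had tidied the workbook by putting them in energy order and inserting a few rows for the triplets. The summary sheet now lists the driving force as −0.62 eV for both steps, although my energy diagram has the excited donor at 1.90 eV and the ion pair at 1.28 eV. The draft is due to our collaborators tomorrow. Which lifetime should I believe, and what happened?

Believe the 2 ns. Separation has a driving force of 1.28 − 1.90 = −0.62 eV, but recombination to the ground state should use −1.28 eV. Using −0.62 eV moves it from the inverted region to near the Marcus maximum, hence the picoseconds.

Most likely, sorting left a formula pointing at the wrong state. Enter −1.28 eV by hand and the 2 ns should return. If it doesn't, compare the reorganization energy cells with last month's version. Also check that the formula subtracts the ion pair energy from the ground state, with no reference to the excited donor or a new triplet row.

Before sending the draft, repair the reference using state labels and check the other rows, since the sort may have affected them less visibly.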